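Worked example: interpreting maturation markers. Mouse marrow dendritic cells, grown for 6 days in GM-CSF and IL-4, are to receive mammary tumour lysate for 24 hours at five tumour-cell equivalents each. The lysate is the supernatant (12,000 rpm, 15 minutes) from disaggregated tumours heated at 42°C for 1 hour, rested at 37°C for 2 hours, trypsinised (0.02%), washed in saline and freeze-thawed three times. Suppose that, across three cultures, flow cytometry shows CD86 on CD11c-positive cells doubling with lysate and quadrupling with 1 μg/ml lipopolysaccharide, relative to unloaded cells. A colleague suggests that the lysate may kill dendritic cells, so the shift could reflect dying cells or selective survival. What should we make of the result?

The lysate preparation raises CD86, consistent with partial maturation of the dendritic cells, and does so less strongly than lipopolysaccharide. Cell death is an unlikely explanation.

Consider how much killing would be needed. To double CD86 purely by selection, the lysate would have to remove about half the cells or more within 24 hours, while sparing almost all those with high expression. Dying cells can also bind antibody nonspecifically, but many would have to remain within the usual scatter gate to shift the population that far.

Nothing in the preparation suggests such toxicity. The heat and freeze-thaw steps were applied only to tumour cells, the dilute trypsin was washed away, and centrifugation removed intact cells and coarse debris. What remains is largely soluble cell contents, at a dose in the ordinary range for loading dendritic cells, which normally take up such material without much harm. The twofold rise across three cultures is thus best read as real upregulation, with the fourfold lipopolysaccharide response showing that these cells can be activated further.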